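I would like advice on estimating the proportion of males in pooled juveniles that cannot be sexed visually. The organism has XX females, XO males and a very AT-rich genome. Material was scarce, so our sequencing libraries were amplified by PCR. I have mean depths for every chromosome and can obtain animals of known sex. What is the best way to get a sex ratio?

Measure the X:autosome depth ratio in known females first, using replicate libraries that match your pools in input, polymerase, cycles, platform and filtering. Call it b. For a pool with ratio R, the male fraction is 2(1 − R/b), assuming equal DNA per animal.

Simply taking b as 1 can invent males. PCR may under-represent an X only two points lower in GC, leaving females near 0.7 and making an all-female pool look about 60% male. Reports of this are limited and inconsistent, so rely on your controls to show whether it applies.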